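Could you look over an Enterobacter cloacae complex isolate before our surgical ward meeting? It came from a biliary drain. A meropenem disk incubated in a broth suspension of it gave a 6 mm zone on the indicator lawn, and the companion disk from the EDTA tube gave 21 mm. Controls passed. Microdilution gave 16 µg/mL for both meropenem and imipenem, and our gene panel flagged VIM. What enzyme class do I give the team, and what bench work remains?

Tell them it produces a VIM metallo-β-lactamase.

I would hesitate if you had only the zones, or if they came with low MICs or an empty gene panel. The tube holds so many bacteria that a chromosomal serine enzyme with slight activity can use up the meropenem. EDTA may then rescue the disk by harming the cells, although that explanation is inferred from little evidence. Such isolates need a serine-inhibitor test or sequencing before anyone accepts or rejects the result.

Yours resists both carbapenems at the much lighter microdilution inoculum, and VIM accounts for the EDTA response. The routine plan therefore applies.

1. Enter the 6 mm zone as positive for carbapenemase activity.
2. Enter the EDTA test as positive, since the gain is 15 mm and the threshold is 5 mm.
3. Issue the class together with the gene and MICs.
4. Finish the usual susceptibility panel so the team can choose treatment.
5. Keep contact precautions in place and follow local notification rules.

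Relebactam disks and inoculum dilutions would not change this report.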